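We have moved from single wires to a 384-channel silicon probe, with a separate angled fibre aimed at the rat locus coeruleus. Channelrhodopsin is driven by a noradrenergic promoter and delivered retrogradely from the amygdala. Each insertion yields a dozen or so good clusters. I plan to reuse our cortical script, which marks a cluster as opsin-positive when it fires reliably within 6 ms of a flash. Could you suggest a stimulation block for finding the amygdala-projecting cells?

Change the script's decision rule first, so that it accepts clusters excited only by long pulses. These neurons charge slowly, and weak photocurrents make their spikes late and variable. A locking requirement can cost a third to a half of the light-excited cells. Cortex needs that safeguard because labelled cells can drive their neighbours, whereas noradrenergic cells appear to suppress theirs.

After two minutes of baseline, pilot twenty 1 s pulses at about 20 mW, spaced by 20 s. Compare each pulse's count with the second before it using a paired permutation test. Accept consistent increases at p < 0.01, provided evoked and spontaneous waveforms agree across channels. Call flat or suppressed clusters untagged when nearby responders show that light arrived. Keep "ambiguous" for bad isolation, erratic responses or uncertain illumination. You can still report flash latencies, but they should never overturn a tag.

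All this requires expression confined to dopamine β-hydroxylase-positive cells, so stain every brain. The loss estimate is rough and other groups' experience varies, so check several slow clusters with collision tests from the amygdala.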